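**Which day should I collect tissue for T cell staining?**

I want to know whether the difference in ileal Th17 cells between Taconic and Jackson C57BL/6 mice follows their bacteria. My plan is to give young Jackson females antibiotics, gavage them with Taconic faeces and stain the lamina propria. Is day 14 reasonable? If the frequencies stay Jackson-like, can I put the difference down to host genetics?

**Best answer:** No, because your transfer could explain that negative. In these mice, stool turns Taconic-like about a week after gavage, yet the ileal community still differs from donors' at two weeks. Co-housing gives donor-like stool in a day and a donor-like ileum at two weeks.

House each depleted recipient with an untreated, age-matched Taconic female until harvest. Pilot this for four weeks, comparing ileal 16S variants against both untreated colonies, since total load rebounds even without transfer. Pilot any reciprocal arm separately, as direction can outweigh method. For ileal T cells, choose co-housing.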